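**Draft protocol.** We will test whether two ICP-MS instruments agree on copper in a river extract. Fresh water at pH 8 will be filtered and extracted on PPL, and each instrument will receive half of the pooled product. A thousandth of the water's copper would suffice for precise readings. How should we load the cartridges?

**Comments.** Keeping one fraction risks losing a particular part of the target, much as discarding a medium-speed pellet from infected leaves loses most pathogen protein associated with host uptake compartments. Here, charged ligands will escape with their copper. Loading at pH 2 would quadruple carbon retention and roughly double copper yield despite some dissociation.

That shortfall matters if you are describing the river or struggling for signal. You have ample copper, and both instruments receive the same extract, so it cannot affect their agreement.

1. Load the filtrate slowly at natural pH.
2. Elute with methanol, pool and evaporate completely.
3. Redissolve in 1 M nitric acid with a rhodium internal standard, sonicate, and divide between the instruments.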